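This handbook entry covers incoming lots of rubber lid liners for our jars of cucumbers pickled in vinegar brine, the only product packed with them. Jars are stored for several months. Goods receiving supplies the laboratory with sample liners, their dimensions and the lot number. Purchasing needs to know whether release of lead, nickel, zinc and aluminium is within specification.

1. Use 3% acetic acid alone. Dairy or alcoholic contact would also require 50% ethanol, which can draw much more lead or nickel from rubber, but these liners touch only acidic, aqueous food.
2. Immerse replicate pieces at 2 mL per cm² for ten days at 40 °C, because contact exceeds a day. Include blanks to reveal contamination.
3. Measure by ICP-MS and compare each element with its limit, repeating borderline values.
4. Report the verdict for acidic, aqueous foods, which covers this product.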